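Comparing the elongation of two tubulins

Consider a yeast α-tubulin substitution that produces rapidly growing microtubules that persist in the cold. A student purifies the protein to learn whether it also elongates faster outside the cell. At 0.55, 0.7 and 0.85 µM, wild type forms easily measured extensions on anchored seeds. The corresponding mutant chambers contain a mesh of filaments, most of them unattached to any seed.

Matching concentrations fails when a mutant assembles spontaneously throughout the wild-type range. First dilute the pure mutant stepwise to well below that range; clean growth may require roughly threefold less protein. Plot growth rate against concentration for each tubulin. If their usable ranges are separate, compare the fitted slopes, which reflect apparent on-rates.

When no dilution succeeds, a less established fallback is to compare a 1:1 mutant and wild-type blend with wild type at matched totals. Verify that the wild-type half cannot grow alone. The resulting rates characterize only the blend.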